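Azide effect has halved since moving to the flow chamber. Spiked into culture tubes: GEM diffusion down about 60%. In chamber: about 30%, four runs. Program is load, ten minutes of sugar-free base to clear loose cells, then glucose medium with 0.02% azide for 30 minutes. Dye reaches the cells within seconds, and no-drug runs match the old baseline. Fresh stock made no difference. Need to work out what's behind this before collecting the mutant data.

My best bet is the sugar-free wash, with medium pH next. Delivery speed and stock are already covered.

1. Azide slows particles less after a sugar-free wash than when spiked into a growing culture, probably because the cytosol acidifies less. No-drug runs wouldn't reveal that. Clear loose cells with glucose medium instead.
2. Tube cultures acidify their medium, while the chamber supplies it fresh. Azide enters as the uncharged acid (pKa about 4.7), so higher pH means less uptake. Measure both and buffer to the tube value before adding azide.

To separate them and confirm the wash matters for GEMs, split one culture into tubes with azide in spent medium, fresh medium, or fresh medium after the wash, each with a no-drug control. If all drop 60%, test chamber temperature and perfuse filtered spent medium. Mutants can wait until wild type matches, or go in tubes. Keep one protocol for every strain, and check ATP and cytosolic pH before attributing the slowing to ATP loss.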